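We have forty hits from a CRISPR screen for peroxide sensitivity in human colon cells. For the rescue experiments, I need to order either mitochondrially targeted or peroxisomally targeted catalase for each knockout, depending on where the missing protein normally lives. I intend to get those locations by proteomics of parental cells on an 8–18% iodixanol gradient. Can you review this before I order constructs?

That gradient may barely separate your organelles, misdirecting the rescues. Differential centrifugation can do better, probably by exploiting size. After gentle lysis and clearing at 200 × g, collect nine pellets up to 120,000 × g and the supernatant, then match each hit's normalised profile to markers.

Be cautious with peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion calls.

Blot trial fractions for both organelles first, because evidence is limited and results vary between laboratories. For mouse liver, pelleting followed by denser iodixanol works well, with peroxisomes banding below mitochondria.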